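The current through a single chloride channel drops to zero for a tenth of a second. This is CLC-0 Y512A, whose slow gate is supposedly held open, so you blame its fast gate. But the slow gate still closes, and by misassigning such gaps you underestimate the fast gate's time open.

Now picture plant cells with an inducible gene for making a growth hormone. You withhold inducer and call that your control. Yet stray expression can already stimulate growth, so induction seems useless. In each case, we have believed a label and overlooked what was still working.

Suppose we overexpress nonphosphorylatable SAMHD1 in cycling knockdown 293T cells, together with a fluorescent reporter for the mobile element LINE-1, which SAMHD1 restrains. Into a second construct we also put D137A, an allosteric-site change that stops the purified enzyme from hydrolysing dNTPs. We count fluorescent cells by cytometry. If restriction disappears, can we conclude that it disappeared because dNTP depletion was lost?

Once more a label is standing in for a measurement, and an impaired molecule, present in quantity, may still do its job. D137A is our gate mutant, and its cells are our uninduced culture. We could be attributing lost restriction to restored dNTP pools when those pools are still lowered, and the mutation has disrupted something else.

In fact, overexpressed D137A can leave pools between empty vector and wild type, and it can also abolish restriction in this background. Laboratories report differing results, so measure dNTPs yourselves, at 48 hours, in parallel wells. Include empty vector, and use the catalytic mutant D207N, in the same background and at equal expression, as your null. Verify that it matches empty vector, and regard D137A as partly active unless its pools match them both.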